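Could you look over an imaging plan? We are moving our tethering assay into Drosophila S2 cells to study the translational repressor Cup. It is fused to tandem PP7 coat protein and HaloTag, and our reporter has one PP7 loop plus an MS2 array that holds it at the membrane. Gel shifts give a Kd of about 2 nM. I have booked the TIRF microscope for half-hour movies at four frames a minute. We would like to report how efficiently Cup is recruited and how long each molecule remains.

Spend the booking on short, fast movies. Your gel shift cannot predict residence in a cell, where this coat protein can exchange on a loop every few seconds. At four frames a minute, consecutive spots would probably be different Cup molecules. The working estimate of 3.6 s comes from human cells, so fly cells and your fusion need a pilot.

1. Label sparsely, at around 1 nM ligand, and take 100 ms exposures every 0.3 s. Adjust the interval to a tenth of the pilot's mean dwell or less.

2. Split traces into bound and unbound periods with hardly any gap closing. Fit the bound times, accounting for undetectably short events and tracks cut off by the movie.

3. Repeat at several laser powers and with a loop about tenfold weaker. If only the mutation shortens visits and the RNA stays visible, Cup is dissociating.

4. For efficiency, label another dish at around 100 nM and record every 2 s for 5 min. Report the share of mRNAs with at least one 8 s visit, alongside a no-loop control. That share does not measure time occupied.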